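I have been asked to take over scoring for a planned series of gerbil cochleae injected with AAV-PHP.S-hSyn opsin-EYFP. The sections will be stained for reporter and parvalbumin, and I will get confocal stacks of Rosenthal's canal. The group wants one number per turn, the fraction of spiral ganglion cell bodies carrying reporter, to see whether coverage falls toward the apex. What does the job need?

I should count within the ganglion and leave the imaging plan as it is. For each turn, I will outline the canal, mark the neuronal cell bodies with the reporter channel hidden, and then measure their EYFP. Anything above the non-neural background mean plus two standard deviations counts as positive. Positive cell bodies divided by all marked cell bodies gives the fraction.

I did pause over the vector. A construct with this capsid and promoter is known to label gerbil inner hair cells as well, including the majority after injection in newborns. If I were being asked whether expression is restricted to neurons, I would need to count the hair cell row, both total and labelled.

But the request concerns cell bodies in Rosenthal's canal. Inner hair cells sit out in the organ of Corti, so they can enter neither my numerator nor my denominator, however bright they are. I will set up the spreadsheet with basal, middle and apical columns and score the ganglion stacks when they arrive.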